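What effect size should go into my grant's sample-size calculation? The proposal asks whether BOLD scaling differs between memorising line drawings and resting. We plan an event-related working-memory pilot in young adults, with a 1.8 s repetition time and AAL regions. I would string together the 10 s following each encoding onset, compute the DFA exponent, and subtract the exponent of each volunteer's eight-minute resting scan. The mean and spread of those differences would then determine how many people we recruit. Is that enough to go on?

Best answer: Change the resting baseline first, or you will size the study for a difference that partly comes from your processing.

In this kind of working-memory data, joining short, phase-locked segments generally raises the exponent, H, above that of the intact task run. Rest, which starts higher than the intact task, falls slightly when cut and shuffled. Once both are segmented, expect most of the task-rest gap to disappear. Your subtraction mixes a change of mental state with a change of processing, so it cannot be read as cognitive. An effect size borrowed from whole-run comparisons would also be too optimistic.

Analyse the pilot exactly as you will analyse the main study:

1. Average preprocessed BOLD within each AAL region.
2. Cut 10 s from each encoding onset and join the pieces in order. Sixty segments is a reasonable starting point.
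3. Cut an equal length of rest into nonoverlapping 10 s pieces, shuffle them and join them. Sixty pieces need ten minutes, so lengthen your resting scan.
4. Subtract each series' mean and take its cumulative sum. Divide this into windows of length s, working from both ends, remove a quadratic from each window, and calculate the root-mean-square residual, F(s).
5. Average F(s) across sessions for each region and condition. Fit log F(s) against log s over the same small scales throughout to obtain H. For your between-person spread, do this within each volunteer.
6. Model condition with regions as random effects, and inspect the regional profile, because local effects can be much larger than the global one.

Shuffled rest differs from task segments in order and gaps, so some processing bias may remain. Word the aim as a difference between conditions, without promising altered fractal dynamics.

Base recruitment on spliced encoding minus shuffled rest, with one calculation for the global effect and another for the regions you name in advance.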